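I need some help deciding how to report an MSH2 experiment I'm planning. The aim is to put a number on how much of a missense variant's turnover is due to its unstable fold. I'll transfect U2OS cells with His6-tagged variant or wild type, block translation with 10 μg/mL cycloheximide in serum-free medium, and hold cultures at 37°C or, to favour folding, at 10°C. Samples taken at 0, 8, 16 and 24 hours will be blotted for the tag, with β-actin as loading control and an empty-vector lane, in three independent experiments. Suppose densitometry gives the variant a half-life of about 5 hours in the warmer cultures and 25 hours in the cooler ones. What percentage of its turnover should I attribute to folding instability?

The tempting calculation is that the decay rate falls from about 0.14 to 0.028 per hour, making 80% of turnover folding-dependent. That assumes cooling changes only folding. At 10°C, however, ubiquitination, ATP-driven unfolding and proteolysis all slow sharply. With a rough twofold to threefold fall in rate per 10 degrees, a 27-degree drop would slow degradation about sixfold to twentyfold. Your fivefold change could therefore arise with no improvement in folding at all.

The wild type is unlikely to provide a usable correction, since it will probably decay too little in 24 hours at 10°C to give a reliable rate. I would repeat at about 29–30°C, alongside wild type and a short-lived proteasome reporter whose degradation does not depend on misfolding. Stabilisation beyond that of the reporter would support a folding defect, though it still would not strictly partition turnover.

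Report the two half-lives and say that degradation is about five times slower at 10°C. You cannot attribute any percentage to folding instability from this experiment.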